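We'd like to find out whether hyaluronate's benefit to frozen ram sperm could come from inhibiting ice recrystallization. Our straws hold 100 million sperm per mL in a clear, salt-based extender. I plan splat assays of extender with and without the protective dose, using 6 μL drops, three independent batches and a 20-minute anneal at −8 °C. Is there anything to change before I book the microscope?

Compare what goes into your drops with what goes into your straws. The drops are a stand-in with one ingredient missing, and a stand-in can't reveal an effect that the missing ingredient helps to produce.

Here that ingredient is the sperm. With sheep red cells, hyaluronate can restrain ice growth even though it appears inactive in buffer. Nobody has established why, and sperm may behave differently, so take this as a reason to check. If they do have a similar influence, your assay would understate the inhibition in the straws, and you might wrongly cross it off.

Book enough time for four groups, because a cell-free negative can't dismiss this mechanism. Keep your pair, and add washed sperm in extender with and without hyaluronate, both at 100 million per mL. Try a density on either side too. The sperm-only sample accounts for any obstruction of ice by the cells themselves. Average the ten largest grains per field, then divide each hyaluronate value by that of its own control. If sperm bring out an inhibition, their ratio should fall clearly below one and below the ratio for extender alone.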